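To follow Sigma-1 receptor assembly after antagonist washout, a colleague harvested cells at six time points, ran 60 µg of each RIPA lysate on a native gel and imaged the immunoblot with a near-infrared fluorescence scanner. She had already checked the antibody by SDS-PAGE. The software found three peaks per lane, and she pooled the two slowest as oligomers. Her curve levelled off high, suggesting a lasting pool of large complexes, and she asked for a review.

These peaks arise wherever antibody binds, and native lysate offers targets that SDS-PAGE may never reveal. Whatever the detector, the slowest peak is probably background, which could create her plateau. She should scan knockout and wild-type lanes at 25 and 60 µg. A top peak that persists in the knockout should be excluded, and it will probably fade with lighter loading. Once the other two prove knockout-sensitive, and antagonist shifts signal from lower to middle, she can replot middle/(middle + lower). Evidence for this pattern is narrow, so her own controls must decide.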